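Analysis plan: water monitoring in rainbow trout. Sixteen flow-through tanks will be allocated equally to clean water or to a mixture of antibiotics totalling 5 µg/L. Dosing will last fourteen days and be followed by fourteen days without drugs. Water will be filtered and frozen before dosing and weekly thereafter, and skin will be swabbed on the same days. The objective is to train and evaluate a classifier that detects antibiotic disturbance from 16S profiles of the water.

Each filter captures bacteria that grow in, or are shed into, continually replaced water. A low-dose shift may take two weeks to emerge there and fade within a week of washout, even with skin still altered. Labelling by exposure history would therefore put control-like profiles among the positives. Because evidence for these timings is limited, labels will be verified by date.

**Sequencing.** Day 14 will come first, followed by days 0 and 21.

**Comparison.** Two tanks per group will be withheld. For the remaining twelve, we will calculate Bray–Curtis dissimilarities at equal depth and run PERMANOVA against same-day controls, permuting tanks. R² will be read against its chance mean of 1/(n−1), here about 0.09.

**Labels.** Baseline and control water will be undisturbed. Treated water will count as disturbed only where its distance from controls exceeds control-to-control and baseline distances. Control-like washout sets will be labelled "no detectable disturbance", and ambiguous sets excluded. Skin results and exposure history will be stored separately.

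**Validation.** Withheld tanks will show whether scores rise with dosing and decline afterwards.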